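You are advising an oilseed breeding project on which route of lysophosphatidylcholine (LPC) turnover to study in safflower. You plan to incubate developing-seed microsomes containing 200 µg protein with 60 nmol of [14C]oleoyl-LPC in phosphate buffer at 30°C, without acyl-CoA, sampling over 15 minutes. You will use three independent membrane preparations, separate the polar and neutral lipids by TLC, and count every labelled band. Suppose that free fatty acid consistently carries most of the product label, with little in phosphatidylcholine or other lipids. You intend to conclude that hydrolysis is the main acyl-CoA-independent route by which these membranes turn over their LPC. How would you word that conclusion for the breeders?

We can read a labelling experiment as a picture of normal turnover when the label joins the existing pool without much changing it or its surroundings. So we should check our dose. We are adding 300 nmol of LPC per milligram of protein, and microsomes typically carry several hundred to a thousand nmol of phospholipid per milligram, with LPC only a small percentage. Our addition is therefore on the scale of the membrane itself, and probably tens of times its own LPC pool.

That matters because LPC is a detergent. We have no incubation volume, but at ordinary volumes much of it will enter the membranes, where this proportion could disrupt the bilayer, impair acyl transfer enzymes and expose substrate to hydrolases. Even without disruption, a high-capacity lysophospholipase could dominate once a low-capacity transfer route has saturated. We might counter that transfer between two LPC molecules should benefit from plentiful substrate, but that holds only if the enzyme tolerates it. We cannot tell which way the ranking would move at native levels.

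Could the fatty acid instead come from phosphatidylcholine that was made and then broken down? Newly labelled molecules would be diluted into a large unlabelled pool, so we should see label accumulate there over the time course. Residual acyl-CoA would inflate phosphatidylcholine, which cannot explain its scarcity, and counting every band covers the other lipid products. Three preparations give us reproducibility, although all three share the same heavy dose.

We should tell the breeders: “With a large excess of added oleoyl-LPC (300 nmol per mg protein) and no added acyl-CoA, safflower microsomes mainly hydrolysed it. This dose risks disturbing the membranes and shifting the balance between routes, so the result does not establish which route dominates turnover of their own LPC.” We can be confident in that narrower claim.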